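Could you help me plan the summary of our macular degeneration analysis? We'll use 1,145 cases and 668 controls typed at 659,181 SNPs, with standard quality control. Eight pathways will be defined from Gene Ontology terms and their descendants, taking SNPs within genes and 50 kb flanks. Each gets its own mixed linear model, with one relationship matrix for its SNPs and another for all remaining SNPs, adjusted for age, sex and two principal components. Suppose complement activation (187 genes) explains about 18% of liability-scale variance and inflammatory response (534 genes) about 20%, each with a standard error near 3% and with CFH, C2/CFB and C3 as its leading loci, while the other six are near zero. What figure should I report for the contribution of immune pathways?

Each estimate responds to any risk variation tagged by that pathway's SNPs, whatever label the genes carry. Your two sets share CFH, C2/CFB and C3, which have very large effects in macular degeneration. Because the pathways are fitted in separate models, each receives full credit for those loci. The matrix of remaining SNPs doesn't prevent this double counting across models.

Consider what you would see if inflammation outside complement contributed nothing. The inflammatory set would still explain nearly 18% through the shared loci, which is essentially your result. The extra two percentage points are not evidence of an additional contribution, and testing that difference requires a joint model because the estimates are strongly correlated.

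Don't add them to get 38%. Fit the union of the two SNP sets, counting each SNP once, against the remaining genome, and report that estimate with its own standard error and assumed prevalence. I would expect roughly 20%, perhaps slightly more. Until then, report 18% and 20% as overlapping estimates, largely driven by the same complement loci. To test for anything further, jointly fit complement, inflammatory SNPs outside complement and the remainder, keeping SNPs in linkage disequilibrium with the major loci out of the inflammatory component.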